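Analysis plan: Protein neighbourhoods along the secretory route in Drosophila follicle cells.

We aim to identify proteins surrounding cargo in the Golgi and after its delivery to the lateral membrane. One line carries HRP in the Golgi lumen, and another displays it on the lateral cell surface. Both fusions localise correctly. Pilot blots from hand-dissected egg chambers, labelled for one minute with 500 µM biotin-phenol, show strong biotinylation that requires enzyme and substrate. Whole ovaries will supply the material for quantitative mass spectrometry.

Rationale. Enrichment will be interpreted as proximity only after imaging shows biotin at the bait. At the pilot dose, surface HRP can chiefly label basement membrane, and Golgi HRP can label the plasma membrane even at a few tens of micromolar. Overflow of radicals from saturated local targets is the presumed cause. Such labelling needs both enzyme and substrate, so the pilot controls cannot detect it.

Localisation. We will co-stain bait and biotin, acquire stacks spanning the tissue and record peak-to-peak distances. An apical HRP line will serve as a reference well separated from the matrix.

Dose selection. This is the decisive stage and will be performed separately for each bait. Surface lines will receive 500, 50, 40, 20 and 10 µM substrate, and the Golgi series will extend to 5 µM. Incubation will remain 30 minutes, followed by one minute in 1 mM peroxide. If no dose is satisfactory, we will test quenching at 15 seconds.

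Acceptance. For every cell we will compute R = (bait-domain intensity − background) / (matrix intensity − background). A condition must combine high R, coincident peaks and reproducibly detectable signal. Golgi samples labelled mainly at the plasma membrane will fail whatever their R. Total yield will not determine the choice.

Identity of distant signal. Labelled, fixed samples will be digested with 0.05% collagenase for 30 minutes. Loss of the outer signal will identify it as matrix, and residual local label will be sought at higher laser power.

Scale-up. Doses chosen in egg chambers will be re-established in whole ovaries, adding 80 µM to the series because intact organs may need severalfold more. Final conditions will be imaged before any lysate is submitted.

Limitations. The starting doses have only a small base of imaging evidence, and a gain in proteomic specificity is unproven. We will therefore verify the location of leading hits independently.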